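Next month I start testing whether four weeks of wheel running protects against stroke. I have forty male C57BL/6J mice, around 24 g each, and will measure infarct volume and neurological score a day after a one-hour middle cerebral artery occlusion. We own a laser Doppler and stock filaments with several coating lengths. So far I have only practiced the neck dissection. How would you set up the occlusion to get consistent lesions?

Most surgeons shut the common carotid to deepen ischemia, but in many C57BL/6 mice this also starves the posterior cerebral artery. The resulting hippocampal and thalamic damage makes their lesions about twice as large, which could swamp an exercise effect.

Keep that carotid flowing throughout. Go in by the external carotid stump, put a releasable tie on the pterygopalatine artery to curb collateral supply, and pick a 1.5 mm coating so the posterior artery's opening stays clear. Not every laboratory sees the same benefit, so pilot this and look for posterior infarcts in the sections.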